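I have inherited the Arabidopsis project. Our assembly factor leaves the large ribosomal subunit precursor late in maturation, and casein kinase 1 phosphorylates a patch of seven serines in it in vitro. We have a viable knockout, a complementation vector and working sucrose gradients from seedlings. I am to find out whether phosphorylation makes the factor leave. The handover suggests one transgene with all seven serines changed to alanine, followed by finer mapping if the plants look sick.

What would healthy plants tell me? Very little. If those serines also help grip the particle, replacing all seven could let the factor work and then slip off unphosphorylated. A smaller change could preserve the grip, remove the trigger and leave it stuck.

So partial mutants must go into the first transformation, beside the seven-site version. My priority is the conserved serines spaced three apart, as this kinase prefers. I'll change that core to alanines, then add overlapping pairs within it, the core plus one neighbour, the other serines alone and a glutamate core.

I'll compare root growth, bound fraction and rRNA processing against wild type and knockout, and pursue whichever construct is retained most. Glutamates should relieve a release block, though mimics sometimes fail.

If the seven-site protein takes up less phosphate in vitro than the core mutant yet gives healthier plants, I'll suspect bypass. That explanation rests on one yeast protein, with looser binding only inferred, so I'll check whether ours washes off particles at lower salt.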